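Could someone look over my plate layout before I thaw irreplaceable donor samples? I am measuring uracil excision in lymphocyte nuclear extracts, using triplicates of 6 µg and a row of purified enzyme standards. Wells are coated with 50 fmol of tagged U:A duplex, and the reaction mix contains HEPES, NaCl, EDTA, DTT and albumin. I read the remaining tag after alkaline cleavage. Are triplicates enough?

Your mix puts 6 µg of nuclear protein onto at most 50 fmol of duplex, with no other DNA added for it to bind. That matters much more than replicate number. Expect little cleavage even from active samples, probably because binding proteins hide the lesion. Suppression tends to set in around 0.5 µg per well, although that figure rests on limited evidence and carried-over DNA may raise it.

Add herring sperm DNA to the master mix at a final 1 µg/ml, so that the standards receive it too. Then use an expendable lymphocyte extract for three checks.

1. At 6 µg, try competitor concentrations on either side of that value. Adopt the smallest that gives full cleavage for that extract and leaves the standard curve alone.
2. Dilute the extract serially and convert the signals through the standard curve. Activity should scale with protein. If the upper loads lag, revisit the competitor.
3. Confirm that lesion-free duplex survives and that uracil glycosylase inhibitor removes most activity, as expected where UNG dominates.

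Once these pass, triplicates are a reasonable start.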